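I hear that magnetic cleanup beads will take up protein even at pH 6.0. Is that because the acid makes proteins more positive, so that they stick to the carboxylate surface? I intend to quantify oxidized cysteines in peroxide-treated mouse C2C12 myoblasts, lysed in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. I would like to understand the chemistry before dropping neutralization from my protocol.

The binding is well established, but its explanation is less settled. In MES with SDS and Triton at pH 6.0, roughly nine-tenths or more of pure albumin is captured. Mouse cell protein binds well too, even with your concentration of N-ethylmaleimide.

The likely driver in this cleanup, called SP3, is ethanol aggregating protein onto the beads, which would not require the charge attraction you propose. A conventional Tris, urea and salt buffer at pH 8.2 does lose more albumin, around a fifth. However, the detergents or urea could account for that gap, so it doesn't show that acid helps or that acidifying another buffer would work equally well.

Your protocol doesn't depend on settling the mechanism. Shear the DNA and block for 30 minutes at 55 °C. Drop the neutralization, and mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl and 400 µl of absolute ethanol. Collect the beads, rinse twice in 80% ethanol, and move them into 50 mM HEPES, pH 7.7, for digestion.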